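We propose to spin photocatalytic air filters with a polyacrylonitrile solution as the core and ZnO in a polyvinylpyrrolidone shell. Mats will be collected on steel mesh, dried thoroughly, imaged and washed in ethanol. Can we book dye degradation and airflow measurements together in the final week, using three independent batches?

This schedule commits resources on the strength of an intermediate observation, which can flatter a sample if a harder requirement remains. Cells that admit a small dye, for example, may still lack the large pore needed to admit a bigger one. In spinning, the concern arises with liquid silicone cores: ZnO in the shell can leave an airtight film after washing, possibly by interfering with curing, so those fibers are cured and washed before particles are grafted under UV.

That trap requires a core that has yet to set when it is imaged. Dried polyacrylonitrile is already solid, needs no crosslinking and does not dissolve in ethanol. Book both measurements together as proposed, provided that enough ZnO stays on a washed offcut, since particles can leave with the dissolving shell.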